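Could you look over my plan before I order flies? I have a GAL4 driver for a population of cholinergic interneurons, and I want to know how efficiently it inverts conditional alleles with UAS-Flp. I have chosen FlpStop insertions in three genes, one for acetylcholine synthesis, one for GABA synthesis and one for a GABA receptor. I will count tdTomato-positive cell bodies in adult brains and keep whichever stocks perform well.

Predict each allele separately, because the reporter may stay dark in cells that silence its host gene, even with GAL4 and Flp present. Check expression in your interneurons using transcripts or staining. The acetylcholine allele should label most cells, as should the receptor allele if that receptor is expressed. Expect few or none from the GABA synthesis allele, even if the stock is sound.

Order nSyb-GAL4 and an independent UAS-GFP now. In each brain, divide double-positive cells by GFP-positive cells, and treat that fraction as a lower bound on inversion.

Cross every allele predicted or found to be dark to nSyb-GAL4 with UAS-Flp, expecting a pattern particular to that locus. Alongside, test your driver and Flp with an allele known to label these neurons. If both controls work, keep the stock and record the zero. If the broad cross is dark, suspect the stock or cross. If the known allele fails, suspect the driver, Flp or staining.

Silencing remains a hypothesis based on little evidence. Orientation-specific PCR on sorted cells will show whether dark cells inverted.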